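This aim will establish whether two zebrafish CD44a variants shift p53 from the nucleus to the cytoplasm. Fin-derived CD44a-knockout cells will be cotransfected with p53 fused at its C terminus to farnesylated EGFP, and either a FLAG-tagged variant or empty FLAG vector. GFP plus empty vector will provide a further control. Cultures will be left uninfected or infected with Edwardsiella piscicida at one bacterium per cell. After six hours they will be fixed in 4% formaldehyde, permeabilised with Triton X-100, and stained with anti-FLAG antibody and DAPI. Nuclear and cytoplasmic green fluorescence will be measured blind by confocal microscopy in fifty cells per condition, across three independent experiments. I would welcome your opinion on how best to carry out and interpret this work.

I need the green signal to go wherever p53 would go, so I start with what the label does besides fluoresce. Farnesylated EGFP carries a C-terminal CAAX signal, usually from H-Ras, whose purpose is to anchor it to membranes. With p53 at the front of the fusion, that signal remains at the free C terminus and should be processed. The lipid will draw the protein to the endoplasmic reticulum, Golgi and plasma membrane, competing with p53's nuclear import signals. Some may still reach the nucleus or its envelope, but the anchor acts on essentially every molecule and could easily outweigh the shift being sought.

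That can mislead in either direction. A reporter already held outside the nucleus leaves little room for CD44a to move it. CD44a is also a membrane protein, so the two could overlap, or be brought into contact, simply because they share membranes. The GFP control cannot fix this, since soluble GFP lacks the anchor and farnesylated GFP only shows where the anchor goes.

I also wonder about Triton, which dissolves membranes and could extract some lipid-anchored protein, altering the ratio. After formaldehyde crosslinking, most of a fusion this large should stay put, so I consider that minor.

As designed, I would expect substantial membrane and perinuclear fluorescence even with empty FLAG vector, and I would not interpret differences as normal p53 trafficking. I would reclone p53 with ordinary monomeric EGFP or a small HA tag, express it at low levels, and confirm that it is mainly nuclear without CD44a. I would then compare nuclear-to-cytoplasmic ratios at matched expression, scoring FLAG-positive cells in the variant groups, with and without infection. A lower ratio with a variant, confirmed by staining or fractionating endogenous p53, would support the proposed shift.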